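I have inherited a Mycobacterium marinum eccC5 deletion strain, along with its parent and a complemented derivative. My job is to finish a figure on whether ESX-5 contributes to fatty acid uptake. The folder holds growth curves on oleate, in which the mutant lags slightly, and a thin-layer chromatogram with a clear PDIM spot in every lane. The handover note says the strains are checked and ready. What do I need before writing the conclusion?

First, why is this mutant alive? EccC5 is normally essential, but becomes dispensable when the outer membrane leaks. Picking a viable colony may have meant picking an unrelated envelope defect. The chromatogram excludes only PDIM loss, and cells can leak while making PDIM. Evidence for that is limited and its frequency unknown, so I should measure the barrier in these stocks.

I'll run the exact parent, mutant and complemented strain together, adding a PDIM-deficient or MspA-expressing strain as a leaky control if we have one. The complemented strain matters most, because it has the gene back but keeps the mutant's background.

My probe is ampicillin, with clavulanic acid to block the native beta-lactamase. Both must cross the outer membrane to act. I'll grow cultures to an OD600 of 1.0, dilute tenfold into 0.5% agar at 37°C, and pour 10 ml over each 7H10 plate. Each gets a disc holding 200 µg ampicillin and 25 µg clavulanic acid, with at least three replicates per strain. Once the lawns are continuous, I'll calculate inhibition areas as π × (diameter/2)². There is no established cutoff, so replicate scatter and the leaky control set my scale.

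If mutant and complement are both hypersensitive, I'll check that complementation restored PE_PGRS secretion. If it did, a secondary defect is likely. I can then credit eccC5 only with phenotypes that complementation reverses, and only in this background. A leak might even be masking a larger uptake defect.

If both match the parent, the stocks pass, although other mutations remain possible. Viability would then be puzzling, so I'd confirm that the gene is really inactive. If only the mutant is hypersensitive, that implicates eccC5 itself, which would surprise me.

Slow growth or altered peptidoglycan can also widen zones, so I'll corroborate anything borderline with ethidium bromide uptake. The figure waits for these plates.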